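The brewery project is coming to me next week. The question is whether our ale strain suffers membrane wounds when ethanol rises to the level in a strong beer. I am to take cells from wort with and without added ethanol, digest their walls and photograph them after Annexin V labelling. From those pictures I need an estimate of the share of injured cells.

I should counterstain with Calcofluor white and score only Annexin V patches that are off chitin rings, keeping any on chitin spots. The rings are bud scars, which label in digested yeast even without stress, so a raw count would inflate the injury.

That is established for wild-type S. cerevisiae in rich medium, with SDS as the stress, and may differ for ale yeast in ethanol. I'll check that my untreated patches mostly fall on rings, include an SDS-treated control, and then compare off-ring percentages with and without ethanol.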